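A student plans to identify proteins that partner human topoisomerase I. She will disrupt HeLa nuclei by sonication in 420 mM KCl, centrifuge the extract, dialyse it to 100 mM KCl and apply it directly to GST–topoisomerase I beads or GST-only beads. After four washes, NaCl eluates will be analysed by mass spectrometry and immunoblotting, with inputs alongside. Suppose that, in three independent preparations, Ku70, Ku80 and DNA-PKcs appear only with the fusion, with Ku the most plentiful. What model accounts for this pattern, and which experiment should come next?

Let's start with what reaches the beads. Sonicating nuclei shears chromatin into fragments, many small enough to stay in the supernatant. Dialysis retains them, and lowering the KCl to 100 mM favours protein binding to DNA. We have no nuclease or DNA-removal step, so we are loading an extract rich in double-stranded ends.

Now we draw the bait. Topoisomerase I binds duplex DNA, whereas GST essentially does not. Ku is abundant, binds DNA ends very tightly and recruits DNA-PKcs to them. We can therefore draw a chain from bead to topoisomerase I to DNA to Ku and DNA-PKcs, with no contact between the bait and those proteins.

Could that supply the whole signal? Easily, because each captured fragment has two ends and can carry several Ku molecules. The GST beads stay clean because they capture no DNA, NaCl releases DNA-bound proteins just as it disrupts protein contacts, and all three preparations contain the same bridge. We might read Ku's abundance as showing that it binds topoisomerase I directly and then recruits the kinase, but loading onto DNA predicts the same ranking.

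Our leading model is therefore co-capture on sheared DNA, although a real contact could coexist with it. Next we repeat the pull-down on a split extract, comparing mock treatment, Benzonase with magnesium, and ethidium bromide at roughly 50 to 100 µg/mL during binding and washing. We verify digestion, since bound proteins can protect short fragments, and check that bait and inputs remain equal. We should expect Ku and DNA-PKcs to fall sharply. If they persist, we test purified, DNA-free topoisomerase I against Ku and DNA-PKcs, with and without linear DNA, before calling either a direct partner.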